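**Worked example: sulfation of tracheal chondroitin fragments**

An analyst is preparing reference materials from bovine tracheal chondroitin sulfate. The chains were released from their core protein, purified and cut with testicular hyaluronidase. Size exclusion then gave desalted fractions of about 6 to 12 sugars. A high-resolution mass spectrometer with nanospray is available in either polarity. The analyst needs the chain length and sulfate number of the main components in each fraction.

The choice of polarity depends on what must be identified. When a trimmed chain is attached to an unknown peptide, defaulting to negative mode is costly, because it sequences peptides poorly. A gentle positive run can then supply the peptide from fragments and the sulfate total from the precursor, with apparently limited source loss.

These chains, however, were released from their protein. There is no peptide to sequence or to carry protons, and free sulfated sugars readily form anions. Conventional negative mode is the right choice.

1. Dilute each fraction in a volatile solvent, such as aqueous methanol with a little ammonium hydroxide. Keep sodium low, because it divides the signal among adducts.

2. Infuse in negative mode with low source temperature and minimal in-source activation. Anions can also shed sulfate if handled harshly.

3. Run a pure oligosaccharide of known sulfation under the same conditions. Soften the settings until peaks 79.9568 Da below its mass are minor.

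4. Read each component's charge z from its isotope spacing. Convert its monoisotopic peak to neutral mass using M = z × (m/z + 1.0073), then subtract 21.9819 Da for each sodium replacing a proton.

5. Fit M = 18.0106 + 379.1115n + 79.9568s, where n counts disaccharides and s counts sulfates. The water term appears because hyaluronidase hydrolyzes the chain. For example, three disaccharides with three sulfates have a calculated mass of 1395.2155 Da.

6. Accept whole-number solutions within the instrument's mass tolerance, and confirm that different charge states give the same composition. Chain lengths should also agree with the order of elution from the size column.

Report each component as 2n sugars with s sulfates. Intact mass does not reveal where those sulfates sit, which requires fragmentation or further enzymatic analysis.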